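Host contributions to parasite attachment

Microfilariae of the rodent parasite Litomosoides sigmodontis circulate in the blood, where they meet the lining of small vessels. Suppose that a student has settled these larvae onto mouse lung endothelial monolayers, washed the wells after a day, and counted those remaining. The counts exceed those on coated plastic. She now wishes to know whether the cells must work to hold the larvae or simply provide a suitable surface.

Use an unfixed, metabolically inhibited monolayer as the inactive control, and verify that it stays inactive throughout the assay. Aldehyde fixation is tempting because it stops cells permanently, but it is not neutral. On human umbilical vein endothelium, it can multiply Brugia malayi adherence by ten or more, while azide appears to leave binding near the live level. Cross-linking or exposure of binding sites may be responsible, although neither is proven. Gentler fixation and quenching are not established remedies.

The supporting evidence is small, and laboratories disagree. For a different parasite or for lung cells, check both treatments directly.

Begin by titrating sodium azide to the lowest concentration that inactivates the cells without opening gaps. Respiration is normally blocked in the millimolar range. Treat for two hours at 37°C and follow with five washes in warm phosphate-buffered saline. Assess metabolism and coverage immediately and at 24 hours, since unnoticed recovery would make an active process appear passive. Confirm that the larvae move normally.

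Each experiment should contain live, inhibited and coated cell-free wells in matched serum. The cell-free wells should retain few larvae. Fixed wells form a separate test of surface modification. Choose the inoculum in a pilot so that live wells exceed background and fixed wells stay countable without exhausting the supply of larvae.

Express each independent result as d = ln(treated count/live count). For n experiments, the confidence limits of the ratio are exp[mean(d) ± t × SD(d)/√n], with n − 1 degrees of freedom. Plan replication around the azide comparison.

Conclude that ongoing metabolism is dispensable only when the 90% interval fits within a margin chosen in advance. A nonsignificant difference is insufficient. Lower binding suggests a role for activity if cells and larvae remain intact, whereas an increase restricted to fixed wells implicates the fixative.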